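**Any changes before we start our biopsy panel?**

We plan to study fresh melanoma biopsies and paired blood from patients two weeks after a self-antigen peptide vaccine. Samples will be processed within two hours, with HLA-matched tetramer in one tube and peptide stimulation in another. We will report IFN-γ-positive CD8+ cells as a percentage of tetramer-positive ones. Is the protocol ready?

**Best answer**

Your reference population is defined by a label that the tissue might suppress. Whenever that happens, affected members go unseen and the outcome looks too favorable. Axon researchers face this with jasplakinolide, which for unexplained reasons clears spectrin from some stretches, so that examining only spectrin-stained regions overstates how well the scaffold survives.

Your unseen stretches would be specific T cells that fail to bind tetramer. In recently vaccinated mouse melanoma, they can outweigh those that stop making IFN-γ, probably because of low receptor density or affinity. Whether patients behave similarly needs checking, but if so you would overstate function.

Replace the percentage with both background-subtracted frequencies. Stimulate at about 1 µg/mL for five hours, retaining CD3-low and CD8-low cells. A tetramer shortfall in biopsies but not blood would support undercounting. Because strong peptide can make impaired cells score positive, also measure IFN-γ intensity and CD107a among responders and, where cell numbers allow, sensitivity across tenfold peptide dilutions.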